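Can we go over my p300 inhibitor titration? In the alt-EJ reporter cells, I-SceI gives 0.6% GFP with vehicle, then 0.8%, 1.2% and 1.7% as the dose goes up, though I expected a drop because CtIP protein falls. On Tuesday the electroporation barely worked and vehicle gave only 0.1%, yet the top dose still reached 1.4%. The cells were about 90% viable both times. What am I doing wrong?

I suspect the inhibitor is producing green signal independently of I-SceI, which could hide your expected drop. The top dose added 1.1 percentage points normally and 1.3 when electroporation barely worked, whereas repair of I-SceI breaks should scale with delivery.

Run the titration without I-SceI in both reporter and parental cells. Signal in parental cells means compound fluorescence or increased autofluorescence. Plot GFP against a neighboring channel such as PE and gate out the diagonal, which you can try on your existing files today. Signal only in reporter cells could mean increased expression from already rearranged copies, so sort a GFP-negative population or thaw an earlier vial. The drug might also break the integrated reporter, though that is unproven.

If background persists, treat the titration as confounded. Normalizing to electroporation efficiency won't remove it, and subtracting dose-matched backgrounds is rough because the signals may not add. Remeasure at 24 hours with a pre-cut, non-replicating alt-EJ plasmid, normalized to a transfection marker and a parallel intact reporter at each dose. Plasmids lack native chromatin, so confirm the chromosomal junction by ddPCR, with and without I-SceI.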